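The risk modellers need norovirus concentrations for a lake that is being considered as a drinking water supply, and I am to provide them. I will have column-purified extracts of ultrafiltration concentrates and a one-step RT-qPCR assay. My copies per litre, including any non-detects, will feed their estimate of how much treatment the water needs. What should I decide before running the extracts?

Norovirus Ct falls by several cycles with T4 gene 32 protein in at least one purified source water concentrate, but barely moves with BSA alone. Relying on BSA could mean missing virus and understating risk. Since not every lab sees the same benefit, I will run RNA-spiked lake extract and spiked clean water in triplicate, with and without 25 ng/µL of the protein, plus unspiked and no-template controls. If it recovers detection or lowers the extract's Ct beyond replicate variation, samples and standards both get it. Otherwise, I will drop it and dilute or repurify lagging extracts.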